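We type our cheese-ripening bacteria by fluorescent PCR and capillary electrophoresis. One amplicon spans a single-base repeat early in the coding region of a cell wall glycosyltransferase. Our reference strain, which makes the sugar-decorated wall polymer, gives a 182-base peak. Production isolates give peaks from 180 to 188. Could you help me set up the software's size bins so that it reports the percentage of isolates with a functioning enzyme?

Binning every third size as active could inflate your percentage. Peaks at 185 and 188 preserve the frame but add amino acids, and one addition can abolish activity. After sequencing confirms that only the repeat varies, bin 182 as ON, 185 and 188 as unresolved, and the rest as OFF. Report a range from the ON percentage to the ON-plus-unresolved percentage. The precedent is a single enzyme, so test the wall decoration in several independent isolates per unresolved size, with active and frameshifted controls, and reassign bins only on consistent results.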